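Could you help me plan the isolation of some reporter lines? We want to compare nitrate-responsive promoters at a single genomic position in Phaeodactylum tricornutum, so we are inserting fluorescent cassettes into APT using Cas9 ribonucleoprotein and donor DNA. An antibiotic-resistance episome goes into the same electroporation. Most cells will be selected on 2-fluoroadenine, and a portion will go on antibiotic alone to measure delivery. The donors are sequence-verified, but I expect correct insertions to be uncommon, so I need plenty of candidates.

Your candidates will be new APT knockouts, so the key is to put adenine in the selection agar. Drug alone seems sufficient for cells that have lost adenine salvage, yet it yields considerably fewer of them. Supplementation still keeps unedited cells from growing.

1. Give the cells about two drug-free days after the pulse so that existing APT enzyme can run down.
2. Spread them at a range of densities on half-salinity L1 agar with 10 µM 2-fluoroadenine and 5 µg/ml adenine.
3. Lower adenine to 1 µg/ml on the antibiotic-only plates. Many of those transformants retain APT, and the full dose can hurt them.
4. Pick colonies after a fortnight or longer, restreak them, and examine both alleles. Verify the insertion junctions too, because any inactivating mutation gives resistance.

These amounts are working values with limited evidence behind them. With your first construct, plate equal shares on drug with and without adenine, and compare verified edits per cell plated. Cells pulsed without a guide should produce nothing on either.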